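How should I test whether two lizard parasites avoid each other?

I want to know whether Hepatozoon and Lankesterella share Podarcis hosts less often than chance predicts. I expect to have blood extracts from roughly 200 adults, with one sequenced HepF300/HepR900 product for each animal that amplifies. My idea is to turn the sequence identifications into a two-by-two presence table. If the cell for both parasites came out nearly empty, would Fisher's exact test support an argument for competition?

Best answer: Build the table from melt-curve qPCR on every lizard before you test anything. One name per trace would empty the "both" cell whether or not the parasites compete. A few Podarcis co-infections show that an animal with Hepatozoon can give a perfectly clean eimeriorinid read, so treat each Lankesterella sequence as "eimeriorinid present, Hepatozoon undetermined". Masking might also run the other way if the more abundant template simply wins.

Use JM4_F/JM5_R, with a blank and a known Hepatozoon positive on each plate. Your own standard will locate the Hepatozoon peak near 81°C. Mixed infections add a peak about 1–2.5°C higher, which you should sequence to confirm its identity. A Lankesterella animal moves into the "both" cell when it yields the Hepatozoon peak or sequence. Mere amplification does not qualify, since Lankesterella could be responsible. With neither result and good controls, Hepatozoon is "not detected".

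Run Fisher's test on the revised table of detected infections, counting unresolved animals first as negative and then as positive. Report a negative association only if it survives both versions.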